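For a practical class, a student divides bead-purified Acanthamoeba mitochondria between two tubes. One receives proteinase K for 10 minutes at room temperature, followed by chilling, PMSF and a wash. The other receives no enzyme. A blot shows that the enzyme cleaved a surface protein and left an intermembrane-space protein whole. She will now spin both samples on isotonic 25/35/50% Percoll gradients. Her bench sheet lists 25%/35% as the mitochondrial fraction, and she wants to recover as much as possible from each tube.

**1. Where should she expect each main band?**

The control should lie at 25%/35%, but the digested mitochondria should lie lower, at 35%/50%. Following the bench sheet for both could discard most of the treated sample. She should pierce the tube wall, withdraw about 2 mL at each main band, and store the other interface separately.

**2. Why would removing material make the particles denser?**

The protease probably releases buoyant scraps of other organelles that were tethered to the mitochondria, much as cutting corks off a net lets it sink. The small mass of protein digested is therefore a poor guide. Shedding beads does not predict a higher band either, because untreated mitochondria settle at the same interface without them.

**3. Does the deeper position show that they are broken, or that they are pure?**

It shows neither. Her protected intermembrane-space protein supports integrity at the time of digestion, and purity requires mitochondrial and contaminant markers at both interfaces. Since the evidence covers one strain and the mechanism is inferred, her own pair of tubes should settle which fraction she keeps.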